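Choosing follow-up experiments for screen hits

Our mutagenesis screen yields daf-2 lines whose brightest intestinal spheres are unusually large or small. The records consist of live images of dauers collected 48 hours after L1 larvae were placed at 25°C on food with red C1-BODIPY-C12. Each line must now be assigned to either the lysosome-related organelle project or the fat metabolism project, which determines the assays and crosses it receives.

1. Provisionally assign these lines to fat metabolism. The familiar equation of brightness with gut granules holds in late non-dauer larvae, whereas lipid droplets dominate the bright signal in new daf-2 dauers. Following it here would send you after the wrong organelle.

2. Confirm that each line enters dauer on schedule. Droplets are largest at roughly 32 hours, so a delay alone can alter their apparent size.

3. Cross glo-4 into the parent and priority hits to eliminate gut granules. Compare each with its counterpart at day 0, holding dye and exposure constant. Persisting spheres support the assignment. Spheres that disappear were probably granules, so redirect that line and assess its fat after fixation.

4. Check that fixed BODIPY reproduces the size phenotype, or that CGI-58::GFP surrounds the spheres. Excluding granules does not by itself identify droplets, and the existing evidence is narrow.

5. Begin triglyceride assays and lipase crosses once these checks agree, since both are useful only if the compartment has been correctly identified.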